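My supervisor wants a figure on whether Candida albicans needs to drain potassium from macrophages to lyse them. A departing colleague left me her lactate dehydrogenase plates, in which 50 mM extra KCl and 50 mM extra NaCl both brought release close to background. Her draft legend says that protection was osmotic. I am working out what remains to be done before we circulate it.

Two bars near background can't tell me which salt got there first. Sodium might need several times as much as potassium and still look identical at this dose. Osmosis could contribute, but these plates don't establish it.

So I need the dose that gives half-maximal protection, the IC50. I'll test about 1.5, 3, 6, 12.5, 25 and 50 mM added cation as KCl, NaCl, choline chloride and potassium sulfate. After subtracting matching fungus-free wells and excluding harmful doses, I'll express lysis as a percentage of that without supplement. Then I'll fit B + (100 − B)/(1 + (c/IC50)^h), with c the added cation, B the floor and h the slope.

If both controls have reliably higher IC50s than KCl, and the potassium salts agree, the legend should say potassium-selective. If the curves coincide, I have no evidence for that.

The basis for expecting a shift is thin and comes from amoebae, so I can't borrow potencies. Salt might also affect the fungus, which means silencing macrophage channels before I claim a host pathway.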